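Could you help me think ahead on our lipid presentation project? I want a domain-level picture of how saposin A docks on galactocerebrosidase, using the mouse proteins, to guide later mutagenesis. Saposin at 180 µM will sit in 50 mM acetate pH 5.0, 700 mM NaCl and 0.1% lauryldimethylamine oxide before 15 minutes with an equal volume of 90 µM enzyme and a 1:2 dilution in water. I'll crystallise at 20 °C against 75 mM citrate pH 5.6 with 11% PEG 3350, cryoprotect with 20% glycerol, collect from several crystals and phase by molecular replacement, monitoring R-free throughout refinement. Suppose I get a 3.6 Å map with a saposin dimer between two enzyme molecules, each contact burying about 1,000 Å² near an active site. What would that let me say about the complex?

I'll start with what the saposin meets before it sees the enzyme. Lauryldimethylamine oxide at 0.1% is about 4.4 mM, above its critical micelle concentration, and it acts as a ligand as well as a solubiliser. At acidic pH, saposin A opens around detergent or lipid and can dimerise around a hydrophobic core. Could that create a false docking mode? It would have to expose a binding face that lipid loading doesn't, or glue the proteins together itself. Since the open, loaded form is the one expected to present substrate, I think it is a reasonable mimic, although the cargo could influence the dimer's exact shape.

Next I wonder whether the solution conditions favour an accidental contact. The salt would screen charge pairing at 700 mM, but mixing and twofold dilution bring it to about 175 mM, assuming little comes with the enzyme. Detergent falls to about 1.1 mM, still roughly 25 molecules per saposin. Acetate and citrate keep the pH near the lysosomal range, PEG promotes association by crowding, and glycerol arrives after the lattice has formed. Packing can bury 1,000 Å², so area alone proves little, but the same contact on both saposins, each beside an active site, would be a considerable coincidence.

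Finally, model bias matters at 3.6 Å. It can mislead me about side chains, but is unlikely to invent a helical dimer that appears in difference density phased on the enzyme alone.

I would therefore say that detergent-loaded saposin A forms a 2:2 complex with galactocerebrosidase in the crystal, and that the map identifies the likely functional docking surfaces and their orientation. That is enough to choose surface patches for mutagenesis. It suggests a route for lipid delivery, while individual salt bridges, the lipid's pose and the stoichiometry in lysosomes remain hypotheses for those later experiments.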